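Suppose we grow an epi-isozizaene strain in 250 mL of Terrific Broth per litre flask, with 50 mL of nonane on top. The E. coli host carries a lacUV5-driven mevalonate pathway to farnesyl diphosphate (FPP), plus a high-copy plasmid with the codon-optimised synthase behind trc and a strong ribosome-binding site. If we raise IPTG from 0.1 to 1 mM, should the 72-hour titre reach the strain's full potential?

**Best answer:** Most people would fret about the product evaporating, but your overlay is there to trap it. What interests me is that one dial controls both the making of an intermediate and its removal.

Turning up such a dial can't set the ratio between the two. If removal is the weaker side, material can still queue at the last reaction, and a queue that inhibits earlier reactions drags the whole route down.

In your cells IPTG induces both plasmids, the synthase does the removing, and spare FPP inhibits mevalonate kinase. That feedback probably adds to the cost of a slow last step, though the explanation isn't proven. Titre may move with IPTG, but the best dose could still leave you around 70% short, and you would mistake a plateau for the pathway's ceiling.

Codon optimisation, high copy number and a strong ribosome-binding site don't guarantee enough synthase from trc. Give the synthase a T7 promoter, on its own ColE1-type plasmid, and move to a DE3 lysogen to provide the polymerase. Leave the pathway under lacUV5 on a medium-copy p15A plasmid. For this enzyme, expect about three times the titre, although a different synthase may gain far less. Then try several IPTG levels on both the T7 and trc versions, with host and upstream plasmid identical, sampling daily for three days.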